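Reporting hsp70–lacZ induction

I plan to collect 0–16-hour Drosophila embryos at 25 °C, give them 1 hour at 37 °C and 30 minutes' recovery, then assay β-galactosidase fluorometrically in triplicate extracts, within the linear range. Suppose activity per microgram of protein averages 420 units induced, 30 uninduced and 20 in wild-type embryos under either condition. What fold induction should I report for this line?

A fluorometric β-galactosidase assay measures the reporter enzyme together with the embryo's endogenous activity and any substrate background. Wild-type embryos measure those other contributions, and because they give 20 units under both conditions, the same correction applies to both samples. The reporter therefore contributes 400 units after heat shock and 10 units without it.

One might wonder whether an hour at 37 °C leaves you assaying dying embryos. The youngest, before the blastoderm stage, are heat-sensitive and induce hsp70 poorly, but they make up only roughly 15% of an evenly laid 0–16-hour collection. Older embryos generally tolerate this standard treatment, and you harvest just 30 minutes later, before subsequent developmental failure could much alter the sample. Making 400 units of new enzyme also requires working transcription and translation. The young embryos dilute the average slightly, which is simply part of the result for this age range.

The induction is (420 − 20)/(30 − 20), or 40-fold. The uncorrected ratio of 14 understates it because two thirds of the uninduced reading is background. Since the denominator is a small difference, carry the replicate errors through the calculation: a basal value of 8 or 12 units would give 50-fold or 33-fold.

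Report approximately 40-fold induction after subtraction of wild-type background, for 0–16-hour embryos given 1 hour at 37 °C and 30 minutes' recovery, and list the three raw means alongside it.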